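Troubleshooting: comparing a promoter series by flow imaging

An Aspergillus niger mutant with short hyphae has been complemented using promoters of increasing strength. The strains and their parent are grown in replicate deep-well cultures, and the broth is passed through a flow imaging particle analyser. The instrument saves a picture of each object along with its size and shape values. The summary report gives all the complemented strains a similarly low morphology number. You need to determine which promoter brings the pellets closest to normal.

**Possible cause.** Two real changes may be cancelling. For near-elliptical objects, morphology number is about (S/AR)^1.5, where S is solidity and AR is aspect ratio. As an arithmetic example, S = 0.91 with AR = 1.40 scores the same as S = 0.78 with AR = 1.20. Partial complementation can do this by making pellets rounder while restoring long hyphae over only parts of their surface. Switching to solidity alone may invert the order, and any combined distance containing it carries that bias.

**Remedy.** Steps 4 and 5 matter most.

1. Export the object data. Chart diameter, area, aspect ratio, solidity and morphology number individually against promoter strength, showing each culture and the parent.
2. Use the saved pictures to set area cutoffs for debris, loose mycelium and pellets. Compute pelleted percentage as 100 × pellet area / total fungal area. Dilute samples containing mats, or remove those objects.
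3. Subtract the parent's value from each measurement and compare adjacent promoters. Calculate intervals across independent cultures, however many particles were counted.
4. Where the measurements conflict, open the pictures and examine fresh pellets by microscopy. Intact hyphae extending in clusters suggest recovery. Torn margins suggest damage, and outlines that miss the true edge indicate a segmentation fault.
5. Rank promoters on their remaining differences in diameter, aspect ratio and pelleted percentage. Area adds little to diameter. Admit solidity only when step 4 shows that it reflects recovery. State ties, conflicts and persistent faults, such as full-sized pellets that remain elongated.
6. Germinate the strains on agar and measure hyphal length and length per branch. These may support the size ranking while bearing little relation to solidity.

**Scope.** The patchy growth explanation comes from visual inspection of shake flask cultures involving a single gene, so confirm it in your wells. If the components turn out not to oppose each other, morphology number remains a useful shape summary.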